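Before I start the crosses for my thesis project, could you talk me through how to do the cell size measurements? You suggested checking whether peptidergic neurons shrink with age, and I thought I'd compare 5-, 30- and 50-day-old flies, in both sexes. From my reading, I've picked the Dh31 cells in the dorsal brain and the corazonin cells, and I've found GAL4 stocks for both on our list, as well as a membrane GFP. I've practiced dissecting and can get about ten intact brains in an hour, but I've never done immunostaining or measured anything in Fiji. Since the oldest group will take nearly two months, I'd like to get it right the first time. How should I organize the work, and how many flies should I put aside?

I'd practice on young flies first, then stagger the crosses so all ages are stained together.

1. Cross each driver to membrane GFP at 25°C. Costain five young brains per driver and sex for GFP and the peptide, since drivers can miss cells that make it. If your cells are rarely labeled, change drivers before aging flies.
2. Per driver and sex, put aside 20, 30 and 60 flies for days 5, 30 and 50, aiming for ten good brains each. Keep 20 per vial, flipping every two days.
3. Dissect mixed groups over several days, at consistent times. Fix for 20 minutes in 4% paraformaldehyde, wash in PBS with 0.3% Triton, and block in 5% goat serum.
4. Incubate in anti-GFP (1:1000), then secondary (1:500), each overnight at 4°C, washing after each. Mount with spacers to prevent flattening.
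5. Take 0.5 µm confocal steps at 63x. In Fiji, working blind, check the scale, outline each soma at its widest and measure area. Average per brain, since flies are your replicates.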